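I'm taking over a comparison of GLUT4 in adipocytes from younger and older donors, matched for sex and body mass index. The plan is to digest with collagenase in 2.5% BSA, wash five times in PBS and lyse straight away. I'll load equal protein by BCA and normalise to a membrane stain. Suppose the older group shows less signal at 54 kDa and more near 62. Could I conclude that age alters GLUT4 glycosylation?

The obvious objection is a difference in obesity, but the groups are matched for body mass index.

I'm less comfortable with "equal protein", which assumes that everything the assay detects came from my cells. Unselective readouts exaggerate the thing of interest when something else also triggers them. I remember that cell reporters can overestimate acid-activated GDF8, possibly because acid wakes a second growth factor in the preparation.

My extra contributor would be albumin. Lanes with more of it would contain less cell protein, and so less real GLUT4. It also happens to bind antibodies at 60–65 kDa. Uneven carryover could thus mimic the whole shift, and I couldn't claim anything about glycosylation.

Five washes don't reassure me, because extra washing weakens these effects without reliably ending them. With no culture step to support, I'll take BSA out of the digestion itself and keep every later buffer free of it. First I'll prepare one biopsy both ways to check yield, which on sparse evidence shouldn't drop. I'll probe both halves for BSA and reject the 62 kDa band if it tracks albumin.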